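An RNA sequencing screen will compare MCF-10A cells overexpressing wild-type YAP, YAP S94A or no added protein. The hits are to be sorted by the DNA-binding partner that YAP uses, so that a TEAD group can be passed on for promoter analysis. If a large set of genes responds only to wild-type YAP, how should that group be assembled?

Genes enter that set by needing the mutated region. Since S94A weakens association with serum response factor besides losing TEAD, the set can mix partners. In MCF-10A, IL6 qualifies, yet it rises further when TEAD is depleted under wild-type YAP.

Sorting therefore requires changing TEAD itself. Profile cells with and without added wild-type YAP, each carrying control shRNA or shRNA against TEAD1, TEAD3 and TEAD4 together. Confirm that CYR61 and ANKRD1 fall, and measure induction against each shRNA's own baseline. Fill the TEAD group with genes whose induction depletion removes.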